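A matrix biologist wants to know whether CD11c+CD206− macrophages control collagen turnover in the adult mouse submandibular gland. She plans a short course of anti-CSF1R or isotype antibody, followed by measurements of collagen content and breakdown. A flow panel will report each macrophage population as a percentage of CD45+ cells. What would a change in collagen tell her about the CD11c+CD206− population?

Let a control gland contain A CD11c+CD206− macrophages, B CD206+ macrophages and L other leukocytes. Treatment leaves fractions a and b of the two subsets. In this gland a is small, but b differs between laboratories, from relatively high to low. Assigning a collagen change to the first subset requires b to be near one.

If L stays constant, the CD206+ share after treatment is

bB / (aA + bB + L).

Because macrophages dominate, the denominator shrinks too. The share is unchanged whenever b = (aA + L)/(A + L), which can be far below one. A steady percentage therefore cannot establish survival.

Instead, obtain b directly as treated cells per gland divided by control cells per gland, and likewise a. Give three or four mice the intended regimen, alongside as many age- and sex-matched isotype controls. Count one gland by flow with beads and the other in IBA1/CD163-stained sections, with CD163 representing CD206.

She should budget for both fractions being small, and name CD206− cells specifically only if both methods show their loss with CD206/CD163+ numbers intact.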